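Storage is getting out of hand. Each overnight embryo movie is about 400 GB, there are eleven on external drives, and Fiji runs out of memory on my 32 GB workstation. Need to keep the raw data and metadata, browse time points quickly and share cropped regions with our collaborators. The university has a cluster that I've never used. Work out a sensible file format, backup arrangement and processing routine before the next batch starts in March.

I'd keep the original files as an untouched archive, work from OME-Zarr copies on university storage, and let the cluster do the conversion. OME-Zarr stores small chunks at several resolutions, so your 32 GB is plenty for browsing. BigDataViewer HDF5 is a good alternative if you rely on Mastodon or BigStitcher, or the cluster limits file numbers.

Back up first, because those 4.4 TB are vulnerable on external drives. Ask research computing for about 10 TB plus 0.8 TB per planned movie, and a second copy of the originals at another site or on tape. Transfer with Globus or rclone, verify checksums and test one restore. Keep the drives as a third copy, and never store anything long term on cluster scratch, which gets purged. Give each movie a dated folder with a README recording genotype, stage, voxel size and time interval.

Request a cluster account and an introductory session now, and ask for help writing one batch script around bioformats2raw. Start with 8 to 16 cores, 64 GB of memory and 12 hours per movie. Use lossless compression and chunks of about 256 by 256 by 64 voxels, each holding one time point and channel. Check dimensions, calibration and timestamps on one movie before running the other ten, since conversion can drop vendor metadata.

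For each new movie, upload, verify, convert and make a maximum projection movie, which is often all you need for finding events. Browse the full data in napari or Fiji's MoBIE plugin. Until then, opening files through Bio-Formats with "Use virtual stack" ticked, and Fiji's memory set to about 24 GB, should get you working today.

Export crops as OME-TIFF with their coordinates and time range noted, and share them by Globus or a university link with an MP4 preview. Rehearse the whole routine in February, and only clear the microscope's disk once two verified copies exist.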